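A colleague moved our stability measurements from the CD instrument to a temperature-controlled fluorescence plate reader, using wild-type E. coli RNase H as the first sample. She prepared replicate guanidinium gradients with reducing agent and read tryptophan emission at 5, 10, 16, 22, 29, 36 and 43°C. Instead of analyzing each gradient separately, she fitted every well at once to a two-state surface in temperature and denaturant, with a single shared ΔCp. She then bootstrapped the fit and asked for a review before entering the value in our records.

The value should wait until the 5 and 10°C plates have been examined separately. Under about 15°C, the apparent two-state free energy of this protein stays nearly constant where the model requires it to decline. The behavior hinges on a single cysteine and survives both reducing agent and overnight incubation. Changing the detector gives no reason to expect it to vanish.

At 5°C the excess can be around 1 kcal/mol. A global fit accommodates it by reducing curvature, which lowers ΔCp, and adjustable baselines can conceal some of the mismatch. Bootstrapping will not help, since every resample carries the same bias.

I recommend the following reanalysis.

1. Confirm that the cold plates equilibrated at least overnight. If warm wells aggregated, repeat them with shorter incubations, requiring midpoints at different times to agree to about 0.1 M.

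2. Extract ΔG from each gradient independently and plot it against temperature.

3. Fit only 16 through 43°C to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], working in kelvin. Ts denotes the temperature of highest stability, and ΔHs denotes the enthalpy of unfolding there.

4. Extend that curve and its prediction band to 10 and 5°C. Remove the cold range if it lies consistently outside what the band and replicate scatter allow, but retain any plate that follows the curve.

5. Compare fits starting at 5, 10, 16 and 22°C. An estimate that grows and then holds steady supports the cutoff, although the last fit will be imprecise.

6. Rerun the global analysis on the accepted plates, resample replicates within each temperature, and check residuals plate by plate. Do not anchor it with a thermal midpoint unless reversibility has been shown.

The record should state which temperatures were omitted and why. The flat region is attributed to a breakdown of two-state behavior whose mechanism is unknown, so it is not evidence that the protein is really more stable in the cold.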